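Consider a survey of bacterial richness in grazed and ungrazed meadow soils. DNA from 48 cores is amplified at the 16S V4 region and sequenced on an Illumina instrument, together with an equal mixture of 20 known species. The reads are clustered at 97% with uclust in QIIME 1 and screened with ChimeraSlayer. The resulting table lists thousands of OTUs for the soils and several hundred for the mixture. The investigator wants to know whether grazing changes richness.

Filter mildly, and never raise the cutoff just to make the mock show 20 OTUs. Its abundant members survive thresholds that erase real, rare soil bacteria. Drop OTUs with one or two reads overall, then provisionally those below 0.005% of all reads. This value is only a convention, so inspect what nearby cutoffs remove from the soils too. If the mock remains several-fold too rich, look for missed chimeras and contamination, and reprocess every sample. Uclust can leave hundreds of spurious OTUs, whereas UPARSE, mothur and denoisers usually leave far fewer.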